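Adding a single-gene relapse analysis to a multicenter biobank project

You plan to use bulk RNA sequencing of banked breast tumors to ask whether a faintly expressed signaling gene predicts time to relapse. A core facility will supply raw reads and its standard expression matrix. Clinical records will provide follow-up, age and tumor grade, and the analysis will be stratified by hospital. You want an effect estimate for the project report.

**What can go wrong.** A result from the facility's matrix may depend on its processing, and a single fit will give no warning. For LHFPL5 in TCGA lung adenocarcinoma and clear cell kidney cancer, GDC STAR and legacy RSEM rank patients differently. Roughly a third can change sides of the median, and a null result can become narrowly significant. Wider reach is not established, nor is a safe TPM cutoff, so check your own gene.

**What to do.** This comparison is a practical starting point, without proof that it is the best one.

1. Obtain a second, separately processed quantification. Designate the primary source before looking at relapses.
2. Retain patients with both values from the primary tumor and complete clinical records.
3. Put each source on a log scale, leaving already logged values alone.
4. Compute the Spearman correlation and the proportion classified on opposite sides of the median.
5. Center each source and divide by its standard deviation within the retained patients.
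6. Run the same Cox model twice, holding patients, covariates and hospital strata fixed.
7. Tabulate both hazard ratios per standard deviation, their 95% intervals, the pipeline names and the agreement statistics.

**If agreement is poor.** Repeat the correlation for about 100 equally weak genes, selected separately in each source, and 100 well-expressed, variable genes. Recheck sample matching if the well-expressed genes disagree. Otherwise, similarly poor agreement in both weak sets favors low abundance as the explanation, so compare sources for other weak genes too. If your gene is worse than nearly all of either set, inspect its annotation and read coverage. Neither outcome identifies the more accurate pipeline.

**What to report.** Nearly identical standardized values justify one estimate and a sensitivity statement. Otherwise, show both. Matching conclusions are robust to the processing tested, although replication takes another cohort. If just one model is significant, do not infer that the estimates differ statistically. Lead with the primary estimate and state that the finding is sensitive to the expression source.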